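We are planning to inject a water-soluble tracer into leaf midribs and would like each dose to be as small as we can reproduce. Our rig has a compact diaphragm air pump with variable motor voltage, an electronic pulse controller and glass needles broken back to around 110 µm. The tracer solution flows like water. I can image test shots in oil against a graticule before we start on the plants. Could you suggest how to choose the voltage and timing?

Start with the motor at full drive and an electronically timed pulse of 10 ms. This choice matters more than any later fine adjustment. With a watery solution and needles like yours, maximum pressure gives a smallest repeatable drop of about 25 nL, at 10 ms or less. Backing off the voltage looks like the way to deliver less, but the pump then needs longer pulses to eject stably, and the minimum roughly doubles.

Fire replicate shots into the oil and photograph them with the graticule. Calculate each volume from its diameter as V = πd³/6, leaving out of that calculation any drop that is split or not round. For reference, 25 nL measures 363 µm across.

Without touching the voltage, step the duration downward and upward until you know both limits of stable ejection. Pulses that are too short are unreliable whatever the pressure. Longer ones at full drive might be as well, though there is little evidence on that, so inspect those shots too.

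Now run the same series at a lower voltage, using the same needle and tracer, and compare the smallest stable drops and their variability. This matters because the numbers I have given are established for just one pump design. Plan for a standard deviation of about 15% of the volume at either setting.

Fit volume to duration inside the stable range, then confirm your selected pulse with fresh drops. Recalibrate for each change of needle, solution or pressure. If you move to much finer needles for small veins, redo the pressure comparison, since the advantage of full drive is not established there. Report doses as calibrated in oil, because the midrib may not receive the same volume.

If full drive produces the smaller stable drop, take it to the plants with the shortest stable pulse. If not, use the setting that gives your dose with less scatter.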